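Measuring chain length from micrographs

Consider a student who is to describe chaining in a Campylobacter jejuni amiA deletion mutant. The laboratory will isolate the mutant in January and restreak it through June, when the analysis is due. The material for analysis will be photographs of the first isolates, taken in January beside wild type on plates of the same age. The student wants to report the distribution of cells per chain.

Chain measurements reflect a culture's passage history at the moment of imaging. Repeated plating costs this mutant its longest chains, to judge from inspection of micrographs rather than counts, so images of a long-maintained culture understate the defect. Here, however, the photographs record the first isolates. Nothing that happens to the living culture between January and June can alter them, and the ordinary analysis is correct. The student should count cells per chain in the January images, plot the mutant and wild-type distributions, and report the difference as the phenotype of the newly isolated mutant.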